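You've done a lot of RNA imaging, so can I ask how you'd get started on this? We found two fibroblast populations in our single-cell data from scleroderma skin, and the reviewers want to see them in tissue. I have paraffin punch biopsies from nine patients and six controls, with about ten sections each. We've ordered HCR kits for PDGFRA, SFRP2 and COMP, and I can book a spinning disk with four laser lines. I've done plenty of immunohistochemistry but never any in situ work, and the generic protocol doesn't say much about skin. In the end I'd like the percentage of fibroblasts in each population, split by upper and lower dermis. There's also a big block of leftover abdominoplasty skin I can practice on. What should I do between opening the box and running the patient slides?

Get the whole workflow, including counting, working on the abdominoplasty block first. Check that each probe set uses a different amplifier. Collagen and elastin glow in green, so ideally put PDGFRA, which defines your denominator, in 647 and your strongest marker in 488.

Using RNase-free solutions, bake 5 µm sections on charged slides for an hour at 60°C, dewax, and retrieve in Tris-EDTA, pH 9, for 15 minutes at 95°C. Avoid boiling, as dermis lifts easily. Compare 0, 10 and 20 µg/mL proteinase K for 10 minutes at 37°C. Hybridize overnight at 37°C with 16 nM probes, wash, and amplify overnight at room temperature, starting with 6 nM of each hairpin, snap-cooled separately. Include no-probe and PPIB positive controls, and choose the gentlest condition giving clear dots.

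Overnight, the standard 60 nM of hairpin can add nonspecific dots that inflate positive calls. Skin may need more than 6 nM, though, so compare 6, 20 and 60 nM on adjacent practice sections, each with a no-probe control, and keep the lowest that preserves PDGFRA detection. If PDGFRA stays faint, add probe pairs or try RNAscope.

COMP may be scarce in healthy skin, and fibrotic dermis digests differently, so confirm on one patient section before running mixed batches of patients and controls.

Take 40x tiled stacks through the full dermis. In QuPath, expand the nuclear outlines slightly, set spot thresholds from the negatives, and score each population among PDGFRA-positive cells. Define upper and lower dermis beforehand by depth, since scleroderma blurs the papillary boundary. Score blind and report percentages per donor.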